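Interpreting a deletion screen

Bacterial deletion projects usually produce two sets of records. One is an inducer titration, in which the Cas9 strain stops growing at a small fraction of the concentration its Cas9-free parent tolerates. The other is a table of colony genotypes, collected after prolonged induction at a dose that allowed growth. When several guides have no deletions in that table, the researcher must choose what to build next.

The wide gap between the two strains' tolerances is the useful detail. It shows that Cas9 sets the growth limit, and that limit was measured under continuous expression. Cells can survive a brief excursion well above it, which may give weak guides enough Cas9 to work.

Before building anything, grow the existing strains uninduced, expose them for one generation to roughly five times the arresting concentration, and plate without inducer. Stay within the parent's tolerance. Because these settings are provisional, compare survival and confirmed deletions across several doses, including mild and no induction.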